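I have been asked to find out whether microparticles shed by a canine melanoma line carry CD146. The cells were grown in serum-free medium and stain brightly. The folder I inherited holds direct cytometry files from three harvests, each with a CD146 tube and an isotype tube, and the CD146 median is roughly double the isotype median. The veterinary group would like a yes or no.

These files arise from mixing particles with antibody and recording whatever stays attached, whether it found its target or merely stuck. An isotype need not stick equally, so a doubling could happen without any CD146. Bright cells and repeat harvests cannot settle that.

What I need most is particles that lack the antigen. I will confirm that two other canine lines are CD146-negative and make several preparations from each, copying the melanoma medium and spins. Equal particle amounts will get the same filtered, titrated CD146 conjugate at one concentration, alongside a known positive control.

Keeping annexin V-positive and annexin V-negative events separate, I will subtract negative particle fluorescence from melanoma particle fluorescence. I can say yes only if the difference consistently exceeds the variation among negative preparations. Similar shifts mean no specific staining was detected, although dim vesicles could escape me. A weak difference calls for immunogold electron microscopy.

Should I move to latex beads, I will also test the antibody on blocked, empty beads. If background persists, I will try staining and washing before coupling, still with the negative particles.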